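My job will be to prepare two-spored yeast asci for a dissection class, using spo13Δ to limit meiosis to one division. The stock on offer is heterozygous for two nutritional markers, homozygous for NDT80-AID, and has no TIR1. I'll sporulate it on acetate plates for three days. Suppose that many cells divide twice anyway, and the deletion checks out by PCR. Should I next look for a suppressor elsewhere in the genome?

Before hunting for an unknown change, I should account for a known one: a controller of this process carries an extra domain. That alone can leave cells short of the protein. Such an allele can pass for neutral for years, because its effect may show only in combination with a particular mutation.

Here the controller is Ndt80, and the sensitive phenotype is the very single division I need. If I went looking elsewhere, I could lose weeks and end up blaming some innocent variant. Trying a sister stock wouldn't help either, if it had the same tag.

For Ndt80 the effect is known. The idle degron lowers it roughly tenfold even without TIR1, and although otherwise normal meiosis is barely affected, about half of spo13Δ cells regain a second division. Keeping the tag constant across stocks doesn't remove that.

My next step would be to cross it out and sporulate tagged and untagged spo13Δ diploids side by side, counting nuclei in independent cultures. I'd also probe stage-matched extracts with an antibody to Ndt80 itself. Restoring the native gene should raise the protein and bring back the single division. If it does, the class gets the untagged strain.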